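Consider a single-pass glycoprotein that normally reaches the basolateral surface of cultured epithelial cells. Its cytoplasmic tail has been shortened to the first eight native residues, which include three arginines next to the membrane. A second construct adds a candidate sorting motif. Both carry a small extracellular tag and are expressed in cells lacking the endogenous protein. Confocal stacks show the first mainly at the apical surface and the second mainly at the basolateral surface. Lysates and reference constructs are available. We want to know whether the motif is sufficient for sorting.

Signal at a destination records two successive events: leaving the endoplasmic reticulum (ER) and being sorted afterward. Ignoring differences in turnover, the destination fraction is roughly F = E × S, where E is the fraction exported and S is the share of exported protein at that destination.

If E is near zero, F is near zero however well a motif sorts. This can happen when a cut flush with a transmembrane helix removes the basic residues that help seat it. In that case one restores the native basic residue with and without the motif, since export may need both. The evidence for that precaution comes from a single receptor.

Here both constructs keep their three membrane-adjacent arginines. The junction is intact, no restoration series is needed, and the ordinary comparison applies.

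1. Outline the basolateral surface and the whole cell using independent markers, and subtract background from the tag signal in each.
2. Calculate F as basolateral signal divided by whole-cell signal. Dividing by the total allows comparison between cells of different brightness.
3. Average within each independent culture, and use those averages as the replicates.
4. Compare the two truncations alongside full-length, untargeted and ER-resident references. The untargeted reference shows how much protein arrives by default.
5. Estimate E from the fraction resistant to endoglycosidase H, using PNGase F to mark the fully deglycosylated band. Imaging alone cannot distinguish the surface from ER lying just beneath it.

When E is similar for the two constructs, it cancels, so F with the motif divided by F without it approximates the change in S. A reproducible increase that also puts F above the untargeted reference supports the straightforward conclusion: the motif is sufficient for basolateral sorting of this truncated protein.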